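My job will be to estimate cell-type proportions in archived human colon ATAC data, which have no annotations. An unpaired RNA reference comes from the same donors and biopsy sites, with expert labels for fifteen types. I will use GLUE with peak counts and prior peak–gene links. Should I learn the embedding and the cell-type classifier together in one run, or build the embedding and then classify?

Reference mismatch would be the usual fear, but donors and sites are matched.

What separates the options is whether one assay's labels can move the map on which both assays sit. If they can, the map gets better at describing that assay, probably at the expense of lining up the other.

Joint training would let my fifteen RNA types do the moving, although it is ATAC cells that I have to count. GLUE tends to mislabel more of them when trained this way, even among shared types. I can't predict which proportions would rise, but I might report assignment errors as tissue composition, reassured by a clean RNA plot.

I'll take the second route, since an added RNA classifier usually buys nothing in transfer. I'll train default, unsupervised GLUE on counts, fit a 30-neighbour classifier to the RNA coordinates, and tally its ATAC predictions by donor. Switching would require a balanced-accuracy gain on independently annotated ATAC cells, larger than seed variation. With no such annotations, I'll keep the default.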